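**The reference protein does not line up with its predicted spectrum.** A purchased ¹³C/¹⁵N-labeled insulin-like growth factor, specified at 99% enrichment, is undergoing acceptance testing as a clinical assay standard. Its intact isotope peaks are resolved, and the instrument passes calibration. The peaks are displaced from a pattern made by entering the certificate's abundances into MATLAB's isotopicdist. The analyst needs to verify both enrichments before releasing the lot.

Recalculate the pattern with a direct centroid calculator such as emass. Near full labeling, changing only the abundances in isotopicdist can displace protein peaks by over 15 ppm, far exceeding a good instrument's error. Evidence for that size is sparse, so apply no standard correction. Test either program at 100% against the unlabeled monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen, requiring agreement well inside 1 ppm. Then fit both enrichments with 1 ppm peak matching, because looser limits let incorrect combinations pass.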